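Dear student,

A hurried reader, seeing no band at claudin-23's expected size on a blot of colon cells, would call the protein missing. It can be sitting much higher in the lane, probably in assemblies that detergent fails to separate. Decide too narrowly how a real thing must look, and you discard it whenever it looks otherwise.

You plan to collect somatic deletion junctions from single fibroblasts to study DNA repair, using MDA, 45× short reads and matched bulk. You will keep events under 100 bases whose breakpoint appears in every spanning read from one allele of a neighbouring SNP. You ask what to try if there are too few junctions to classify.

Your "every" is as narrow a window as that expected band position. Real junctions with one exceptional read will lie outside it, and you might pay for more cells while usable events sit among your rejects. On a blot, knockdown identifies the true band, but you will need a statistical safeguard.

Mismapping and mis-clipping give some deletion reads the appearance of reference, so insisting on perfection throws away around 30% of true deletions. Reanalyse first. Forgive one such read on the deletion haplotype, and continue to reject any candidate with deletion reads on the other. Then fit, cell by cell, how the candidate rate decays toward a plateau as support increases. Treat the excess above that plateau as error, and use the lowest cutoff that puts it below a tenth of the total.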